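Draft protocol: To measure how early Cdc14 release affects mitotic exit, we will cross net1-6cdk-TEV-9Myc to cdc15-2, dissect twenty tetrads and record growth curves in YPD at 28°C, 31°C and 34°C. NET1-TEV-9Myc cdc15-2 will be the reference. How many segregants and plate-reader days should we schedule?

Comments: Every replicate would inherit the same attachment. Attachments can change what a molecule touches, and repetition preserves that bias. A capture tag on an RNA-binding probe can likewise bury its true target under unrelated RNA, probably through stickiness.

Here Myc could give you a precise answer with the wrong sign. Tagged net1-6cdk reportedly worsens cdc15-2, while untagged net1-6cdk suppresses it, and nobody knows why. Your reference misses effects needing tag and mutation together. Schedule construction first:

1. Amplify the substitutions without the tag and transfer them scarlessly into native NET1.
2. Sequence the whole gene, including its stop codon.
3. Cross this strain and pilot several double mutants against cdc15-2 siblings.
4. Set replicate numbers from that pilot's variation.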